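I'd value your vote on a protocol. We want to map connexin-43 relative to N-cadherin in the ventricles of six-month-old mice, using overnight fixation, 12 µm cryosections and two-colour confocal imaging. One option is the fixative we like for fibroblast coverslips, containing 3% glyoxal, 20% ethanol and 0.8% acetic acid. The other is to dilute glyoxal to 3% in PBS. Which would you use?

The attraction of your first option is its track record, but that record belongs to a different specimen. When a mixture works, all its components share the credit, and it is easy to assume that all are required. In new material, one of them may be working against the rest, which only testing them separately will reveal.

For mouse heart, the main offender is acetic acid. At your concentration it leaves about a sixth of the N-cadherin signal-to-noise, with or without ethanol. Ethanol alone costs less, but brings no gain for either of your targets. The evidence is limited, and it isn't known whether acidity, acetate or something else is responsible. With the coverslip recipe your disc marker would fade into the background, and correctly placed connexin-43 could appear to lie away from any disc.

So I vote for the second option, plain 3% glyoxal without acid or ethanol. Add 3.75 mL of 40% stock to 46.25 mL PBS, note the pH, and store it dark at 4°C for up to a month. Flush the left ventricle with PBS, perfuse the fixative, and leave the heart in it overnight at 4°C. On the first sections, look for distinct N-cadherin discs with connexin-43 beside the N-cadherin rather than completely overlapping it.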